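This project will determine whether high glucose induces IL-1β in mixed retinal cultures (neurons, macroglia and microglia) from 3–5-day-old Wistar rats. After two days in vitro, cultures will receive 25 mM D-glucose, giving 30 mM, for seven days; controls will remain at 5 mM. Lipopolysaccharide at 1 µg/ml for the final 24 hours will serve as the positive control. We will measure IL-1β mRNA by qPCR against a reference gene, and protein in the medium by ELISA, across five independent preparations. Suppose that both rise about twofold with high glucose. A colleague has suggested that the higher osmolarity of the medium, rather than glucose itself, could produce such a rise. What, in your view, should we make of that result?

Let's put a number on the osmotic change first. Adding 25 mM glucose to medium of roughly 300 mOsm raises osmolarity by about 8%. Hypertonicity can activate inflammatory signalling, but clear responses generally involve increases nearer 100 mOsm or more. Our cells should correct a small volume change within minutes to hours, and glucose enters them, which further reduces its osmotic pull. For our colleague's explanation to hold, that mild stimulus would have to sustain a doubling a week later. Meanwhile, we have raised glucose sixfold, with a continuing opportunity to drive oxidative stress and NF-κB signalling. We cannot strictly exclude osmolarity with these groups, but it is much the weaker explanation.

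We should also ask whether the cell mixture has changed. Microglia probably supply much of the IL-1β, and a reference gene drawn from all the cells would not correct for their becoming more numerous. Their share would need to roughly double to explain everything, which seems a large shift, though counting Iba1-positive cells would settle it. It would affect our explanation of the rise, while leaving the increase per culture intact.

We should therefore read concordant twofold rises in mRNA and released protein as a real, modest induction of IL-1β by high glucose, most likely through glucose itself. Adding a parallel group with 25 mM mannitol for the same seven days would answer our colleague directly, and we would expect it to stay near the 5 mM control.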